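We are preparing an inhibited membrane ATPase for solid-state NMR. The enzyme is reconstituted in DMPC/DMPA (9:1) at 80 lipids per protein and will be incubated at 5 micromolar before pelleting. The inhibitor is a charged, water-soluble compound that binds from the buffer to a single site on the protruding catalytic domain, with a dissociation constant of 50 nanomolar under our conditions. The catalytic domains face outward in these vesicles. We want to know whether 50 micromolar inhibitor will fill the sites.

Occupancy depends on the inhibitor concentration in the phase from which it binds, so the derivation starts with its route.

When a hydrophobic compound reaches its pocket through the bilayer, the amount added can be a poor guide to the amount available. Short, saturated lipids such as DMPC/DMPA can then mask inhibition at a modest excess, possibly by limiting penetration, and a parallel titration in native-like lipids is warranted. Here the compound binds an exposed domain directly from water. It has no bilayer to enter or cross, so ordinary mass action applies.

1. Write the balances. Let P be total sites, I total inhibitor and B the concentration of complex. Free sites are P − B, and free inhibitor is I − B.

2. Insert these into the definition of the dissociation constant, which gives K = (P − B)(I − B)/B.

3. Rearrange to B² − (P + I + K)B + PI = 0. Since B cannot exceed P, take the smaller root, B = [S − √(S² − 4PI)]/2, where S = P + I + K.

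4. Substitute P = 5, I = 50 and K = 0.05, all in micromolar. The occupancy B/P is about 0.999. As a check, at least 45 micromolar inhibitor must remain free, which is 900 times the dissociation constant.

5. Incubate at the planned dose, and make the routine activity check on an aliquot against an untreated control.

6. Pellet the vesicles, keeping inhibitor in any wash buffer so that the sites remain filled. Record the spectrum together with an inhibitor-free reference from the same batch.

The tenfold excess is sufficient, and the sample can stay in DMPC/DMPA.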